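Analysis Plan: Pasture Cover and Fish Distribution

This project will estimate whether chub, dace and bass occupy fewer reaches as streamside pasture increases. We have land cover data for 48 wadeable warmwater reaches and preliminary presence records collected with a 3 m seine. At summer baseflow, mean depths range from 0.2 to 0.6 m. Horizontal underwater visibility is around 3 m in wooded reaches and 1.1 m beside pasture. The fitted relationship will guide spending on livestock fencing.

A presence record requires both that a fish is there and that the survey detects it, and small seines often miss fishes that swim in the open. Snorkeling commonly detects them two to three times as often and can remain better near 1 m visibility. Lower clarity hurts both methods, while depth up to about 0.4 m helps only snorkeling. Netting the hazier pasture reaches would therefore add false absences that could be mistaken for a grazing effect.

1. We will measure horizontal visibility at each visit and snorkel wherever it exceeds 1 m, including beside pasture. We will use capture methods where visibility is lower, the reach is too shallow, or identification requires specimens.

2. One or two observers, in lanes according to width, will cover all wadeable habitat in 150 m reaches in good daylight, moving upstream at about 2 m per minute. They will walk slowly and scan patches too shallow for a mask.

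3. Every reach will receive at least two summer visits, with clarity, depth, velocity and temperature recorded each time.

4. Because support for this choice comes from few species, we will use both methods at a subset spanning the clarity range. Snorkeling will come first, since hauling a net disturbs habitat.

5. We will fit an occupancy model with logit(p) = species + method + clarity + depth + depth² + velocity + temperature + method × (species + clarity + depth + depth²), where p is per-visit detection and each term has fitted coefficients.

6. We will compare methods by the chance of missing an occupied reach in k independent visits, (1 − p)^k, with uncertainty intervals. For illustration, two visits miss 16% at p = 0.6 and 64% at p = 0.2. Species still likely to be missed will receive more visits or another method.

7. Within the same model, we will estimate each species' response to pasture on the logit of occupancy and report it with its interval.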